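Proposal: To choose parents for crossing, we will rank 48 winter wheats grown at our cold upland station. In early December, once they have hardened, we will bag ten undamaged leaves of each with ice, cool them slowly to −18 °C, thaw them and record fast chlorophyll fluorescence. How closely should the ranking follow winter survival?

Review: Uneven supercooling is the obvious worry, but the ice in each bag will start freezing reliably. My concern is that you control the test closely and leave the preceding weeks to chance. Living tissue keeps the state that its recent surroundings gave it, and uniform handling does not reset it. Brain organoid slices, for instance, stick to coated glass when freshly cut but can fail after days afloat, possibly because the surface heals.

By early December, your leaves will probably have met only limited frost. Expect a weak correlation with survival, about 0.5 at best, so you could pass over your hardiest parents. Unlike the slices, these plants need more time, perhaps because their photosynthetic membranes reflect whole-plant tolerance only after natural freezing.

Freeze-thawed leaves predict survival better in late winter than just after hardening. Please collect undamaged ones in February, after weeks of frost and before spring growth. Then correlate accession means for reaction-centre density, trapping and electron transport with dissipation, all per leaf cross-section. Each coefficient should be negative, typically −0.4 to −0.8, and if the signs are positive or mixed, resample later. This screen needs no survival data, but it was devised in hindsight, so confirm your chosen parents by whole-plant regrowth.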